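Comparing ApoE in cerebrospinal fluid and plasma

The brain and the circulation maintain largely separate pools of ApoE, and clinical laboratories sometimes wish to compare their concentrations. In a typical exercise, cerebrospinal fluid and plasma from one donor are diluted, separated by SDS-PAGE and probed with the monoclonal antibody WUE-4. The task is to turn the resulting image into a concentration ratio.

The customary calculation sums each lane's bands and divides the totals, but this assumes equal detection. WUE-4 under-reports sialylated ApoE even when denatured, and cerebrospinal fluid ApoE is generally more sialylated than plasma ApoE.

Divide each fluid before adding SDS. Treat one part with neuraminidase and the other with buffer at 37°C, starting with an hour and extending until the digested signal stops rising. Blot all four together, and take the ratio from the digested lanes, allowing for dilution. The evidence comes from cultured liver cells, so use the mock lanes to judge the bias in these fluids.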